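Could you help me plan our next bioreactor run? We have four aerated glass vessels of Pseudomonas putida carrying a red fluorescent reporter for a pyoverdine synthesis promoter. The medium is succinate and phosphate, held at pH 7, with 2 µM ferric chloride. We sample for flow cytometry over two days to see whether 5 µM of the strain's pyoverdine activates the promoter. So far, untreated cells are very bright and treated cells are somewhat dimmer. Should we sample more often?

Your untreated cells are already bright, which points to the ferric chloride. It supplies iron poorly in neutral phosphate, so starvation has switched the promoter on. Pyoverdine relieves that starvation and can appear inhibitory even while acting as an inducer. Extra sampling will not repair the baseline.

Give two vessels fresh ferrous sulfate at 2 µM and leave two on ferric chloride. Within each pair, dose one with pyoverdine before any iron enters, so the complex can form ahead of precipitation. Prepare 1 mM ferrous stock at the last moment, filter it, and add 2 mL per liter. Leave out synthetic chelators, since this salt alone can maintain repression for two aerated days.

Inoculate lightly from a repressed preculture to limit reporter carryover. Compare median fluorescence within each pair, and replicate across runs. Confirm actual synthesis in µM as supernatant A400/0.019 minus 5, using a 1 cm cell.

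Transfer from flasks to reactors is uncertain, so first verify that untreated ferrous cells grow and stay dim. Otherwise, find the lowest iron concentration that keeps them so.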